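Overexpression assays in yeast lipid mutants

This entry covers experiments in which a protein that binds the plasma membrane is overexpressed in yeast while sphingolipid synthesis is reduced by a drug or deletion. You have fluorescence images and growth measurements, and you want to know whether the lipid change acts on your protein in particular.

Include inert GFP anchored to the same membrane before claiming specificity.

1. Fuse the last nine residues of Ras2 to GFP's extreme C terminus, where they can be lipidated.
2. Match vector, promoter and abundance to your protein, so that the loads are comparable.
3. Give every construct every treatment. Sphingolipid disruption can make even anchored GFP punctate and toxic while sparing soluble GFP.
4. Compare puncta and, separately, perturbed growth divided by unperturbed growth. Only effects beyond anchored GFP's might be specific, because shared ones indicate general mishandling of membrane-targeted proteins.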